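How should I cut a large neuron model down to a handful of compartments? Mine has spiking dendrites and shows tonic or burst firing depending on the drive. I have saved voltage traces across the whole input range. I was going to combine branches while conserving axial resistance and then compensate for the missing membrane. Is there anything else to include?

Yes, include a compartment that restores path length. Combining branches leaves a stubby tree, which changes how somatic and dendritic spikes trigger each other. This can abolish tonic firing in a Purkinje model or bursting in a neocortical pyramidal one. Area compensation and added load do not put the separation back.

1. Retain your soma and combine the dendrites into three cylinders in series.
2. Between soma and chain, add a long, thin cable with the dendrites' active and passive properties.
3. Scale dendritic capacitance, calcium shell depth and all dendritic channel and transporter densities by old dendritic area over new, counting the cable.
4. Vary the cable's length, rescaling each time, and replay your entire input range.

The last step decides whether this works. A cable 400 µm long and 3 µm wide is a Purkinje starting guess, and yours must suit your own axial resistivity. Do not keep extending it just because bursts are absent, since excessive length removes them too. Evidence across cell types is thin, so let your saved traces decide.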